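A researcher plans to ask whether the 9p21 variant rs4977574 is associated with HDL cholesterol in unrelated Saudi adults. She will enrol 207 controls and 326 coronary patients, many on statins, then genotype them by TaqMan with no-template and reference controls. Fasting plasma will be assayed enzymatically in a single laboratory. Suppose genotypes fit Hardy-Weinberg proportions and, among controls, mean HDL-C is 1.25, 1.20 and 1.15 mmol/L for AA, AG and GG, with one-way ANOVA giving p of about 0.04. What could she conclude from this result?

An HDL particle in one of these volunteers has spent days exchanging lipids under the influence of that person's sex, weight, age and medication. Could those influences differ enough by genotype to produce the 0.10 mmol/L gap between AA and GG? Statins raise HDL-C by only roughly 5%, or 0.06 mmol/L, so even complete separation of users by genotype would fall short, and this comparison excludes the heavily treated patients. Sex has a larger effect, roughly 0.25 mmol/L, but the homozygote groups would need to differ by about 40 percentage points in their proportion of women. Age or body mass would also need a marked imbalance. Because alleles are assigned at conception, such differences should arise mainly by chance, which the p value already allows for. Ancestry could link genotype with lifestyle, but nothing here points to that.

Once drawn, the particle waits in a tube, where it continues to esterify and exchange cholesterol. With ordinary prompt separation and chilling, its measured cholesterol changes little, and the enzymatic assay counts both free and esterified forms. Its wait is also unrelated to its donor's genotype, so handling should add scatter without creating a gradient.

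She can conclude that G shows a modest, nominally significant association with lower HDL-C in these controls, about 0.05 mmol/L per allele. She should report an additive estimate with its confidence interval, adjusted for those covariates, and analyse patients separately. With p near 0.04, the finding is provisional and its size may be overstated. It does not show that the variant lowers HDL-C or causes coronary disease through it.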